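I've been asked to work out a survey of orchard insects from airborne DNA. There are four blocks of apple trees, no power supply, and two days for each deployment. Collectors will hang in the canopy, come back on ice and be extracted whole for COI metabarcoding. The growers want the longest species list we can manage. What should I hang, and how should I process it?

My instinct is to use something tacky, so that whatever lands stays put. But extracting it whole makes the collector an ingredient of the sample. Anything I add to improve its grip will also meet the chemistry, and could cost more in recovery than it gains in capture.

That is a real difficulty with airborne vertebrate DNA. Paraffin gauze yields relatively few taxa, probably because the grease hampers extraction or amplification. Adhesive plate seals give stubborn off-target bands across kits and primers, and nobody knows why. If insect traces behave similarly, a coating could shorten my list and make the orchard look impoverished.

For vertebrates, plain dry cotton gauze with DNeasy Blood & Tissue gives around twice the taxa of the best paraffin option, and the advantage rests heavily on that kit. The evidence is slim, and size and mounting may explain some of it. For insects it only tells me where to begin.

So I'll pilot dry and paraffin gauze side by side, all 7.5 cm square on identical steel rings, and leave seals out. Within each material, I'll assign collectors at random to DNeasy or Zymo Quick-DNA, giving the DNeasy samples an hour's lysis without beads. I'll inspect the products on a gel before sequencing, then choose the pairing by insect taxa per collector and accumulation curves, regardless of total DNA concentration.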